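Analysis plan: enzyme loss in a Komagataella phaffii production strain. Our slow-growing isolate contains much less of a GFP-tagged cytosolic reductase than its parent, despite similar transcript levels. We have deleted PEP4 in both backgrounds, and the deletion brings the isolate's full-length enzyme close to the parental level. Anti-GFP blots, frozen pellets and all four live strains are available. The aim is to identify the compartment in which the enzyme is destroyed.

A protein's abundance reflects both the proteases that digest it and the signals that mark it for digestion. Removing Pep4 may alter amino acid supply and TORC1 signaling, so even complete recovery could involve an enzyme that never enters the vacuole. This explanation is untested, and we will base our assignment on three further measurements.

First, we will stain all four strains with CMAC and quantify vacuolar and cytoplasmic GFP separately. This carries the most weight, because a spared vacuolar substrate should collect in the lumen.

Second, we will calculate free GFP / (free GFP + full-length fusion) from uncropped blots. The roughly 27 kDa tag survives vacuolar digestion, so delivery predicts luminal fluorescence in the isolate and a raised fraction that falls without Pep4.

Third, we will compare band mobility with and without phosphatase treatment. Reduced phosphorylation after PEP4 deletion would suggest an altered degradation signal.

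We will assign degradation to the vacuole only if luminal accumulation and Pep4-dependent GFP release accompany recovery. Cytoplasmic recovery will be reported as a possibly indirect requirement for Pep4, with the compartment undetermined.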